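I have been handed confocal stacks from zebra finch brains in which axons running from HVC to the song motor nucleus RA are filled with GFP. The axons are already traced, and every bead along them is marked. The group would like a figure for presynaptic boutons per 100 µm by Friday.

A fill shows volume, so some beads may lack synapses, while synapses between beads go uncounted. Size cannot guarantee a synapse either. Labs get mixed results, so I should check these axons before trusting any correction factor.

With electron microscopy of the same axons, I would measure p, the fraction of beads that are synaptic, and s, the fraction of presynaptic sites detected optically. For N beads over length L, bouton density is p × N / (s × L).

By Friday, I can only report raw varicosity density, N / L, with a sensitivity range stating assumed values for both fractions.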